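When is an untreated plant already treated? I've been reading that legumes often get a little nitrate, since root nodules still form. Yet that dose lowers transcripts for the nodule's oxygen carrier, so further nitrate seems less repressive than it is. Any routine ingredient that does the treatment's job can shrink the treatment's apparent effect.

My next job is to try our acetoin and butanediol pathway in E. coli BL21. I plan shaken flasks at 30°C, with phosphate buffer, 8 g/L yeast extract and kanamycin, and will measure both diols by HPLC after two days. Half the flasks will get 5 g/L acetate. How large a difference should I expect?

My controls also get a version of the treatment, and so should read high. The extract is my background nitrate: it offers carbon for diols before any acetate arrives. In E. coli W derivatives, that much extract can give nearly as much diol without acetate as with it. I suspect my paired BL21 flasks will differ little too, tempting me to reject a usable strain.

Subtraction would expose poor conversion without improving it. And whereas nodulated plants manage without nitrate, my cells may stall without a supplement. I'll try what works in W: mineral medium with vitamins and one 0.9 g/L dose of aspartate, preferably in a host lacking ldhA and adhE, even with aeration. I'll titrate the aspartate for BL21, with and without acetate.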